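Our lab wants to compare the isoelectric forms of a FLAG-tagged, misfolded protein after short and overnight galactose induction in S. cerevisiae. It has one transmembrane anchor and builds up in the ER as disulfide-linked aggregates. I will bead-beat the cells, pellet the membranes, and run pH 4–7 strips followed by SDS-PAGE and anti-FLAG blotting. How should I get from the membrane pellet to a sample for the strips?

The usual first move is to borrow an inclusion body protocol, washing with 1% Triton X-100 and then with Triton plus high salt. Avoid that here. Those washes drive anchored aggregates into larger masses that stay behind when you extract with focusing buffer, so both blots would miss much of your protein.

Instead, handle the two time points identically:

1. Make fresh buffer containing 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT. The aggregates need the reductant as well as the denaturants.
2. Drain each membrane pellet and resuspend it thoroughly in this buffer straight away. At this stage nearly all the aggregated protein will dissolve.
3. Remove debris with a 45-minute spin at 16,000 × g, holding the rotor at 20°C.
4. Add ampholytes to the supernatants and load the strips.

Good solubility doesn't promise sharp spots, and more yeast protein will come along. If that background interferes, prepare new membranes and give them a detergent-free rinse in 50 mM sodium phosphate pH 7.2, 5 mM EDTA and 1 mM PMSF before step 2.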